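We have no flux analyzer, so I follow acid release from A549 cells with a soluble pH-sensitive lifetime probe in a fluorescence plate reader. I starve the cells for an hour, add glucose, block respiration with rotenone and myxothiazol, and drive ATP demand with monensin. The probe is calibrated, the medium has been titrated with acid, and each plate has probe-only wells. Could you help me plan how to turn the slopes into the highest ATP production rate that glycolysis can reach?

Every well that contains cells also contains glucose, so nothing shows how much acidification these drugs produce without sugar. Your probe responds to protons from any source. After respiratory blockade and monensin, sugar-free cells can retain a signal that neither probe-only wells nor a respiratory correction removes. Allow for roughly 15–20% of the glucose signal when planning, although that figure rests on little evidence and your system may differ.

Add glutamine-only and pyruvate-only cells to each plate, on exactly the same starvation and dosing schedule. Titrate each medium separately. Then calculate the following from the slopes after monensin, taking one ATP per proton:

Apparent capacity = (acidification rate − blank rate) ÷ pH change per pmol H⁺ ÷ protein.

Present the glucose value G beside each sugar-free value B and the fraction B/G. B does not show that those fuels feed glycolysis. Calculate G − B for each independent run to see how far your answer could fall.

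Before adopting that difference as a correction, assay lactate over the same window in glucose and glutamine wells. An acid surplus near B with glucose favors subtracting, while matching acid and lactate argues against it.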